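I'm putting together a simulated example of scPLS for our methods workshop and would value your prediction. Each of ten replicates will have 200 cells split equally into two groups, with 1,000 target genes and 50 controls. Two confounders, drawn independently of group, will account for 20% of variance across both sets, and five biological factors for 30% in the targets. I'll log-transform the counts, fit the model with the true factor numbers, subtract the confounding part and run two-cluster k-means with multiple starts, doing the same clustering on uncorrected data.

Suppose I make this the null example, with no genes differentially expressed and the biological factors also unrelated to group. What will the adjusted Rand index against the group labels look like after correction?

I'd expect it to sit at about zero. Nothing in the expression matrix depends on group, so the clusters should match the labels only by chance, and the adjusted Rand index is built to score chance agreement as zero.

Could the correction manufacture some agreement? Removing the confounders makes the five biological factors more prominent, and k-means will happily cut the cells in two along their strongest direction. With multiple starts, that split may even look quite stable. In only 200 cells, a factor will also have a small accidental correlation with group, roughly 0.07 in either direction. But to lift the index systematically, some step would need information about the labels. Neither scPLS nor k-means sees them, and choosing the best start by within-cluster sum of squares doesn't use them either. Whatever partition comes out, your labels are effectively a random shuffle across it, and those accidental correlations just supply the scatter.

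That scatter will be small. As a rough estimate, the standard deviation is 0.007 per replicate, with most values between −0.005 and 0.02. Expect many slightly negative values and an occasional larger positive one, with the mean of ten usually within about 0.005 of zero. The uncorrected data will score the same way, although their clusters may divide the cells quite differently.

So the null holds, and the index after correction will be essentially zero.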